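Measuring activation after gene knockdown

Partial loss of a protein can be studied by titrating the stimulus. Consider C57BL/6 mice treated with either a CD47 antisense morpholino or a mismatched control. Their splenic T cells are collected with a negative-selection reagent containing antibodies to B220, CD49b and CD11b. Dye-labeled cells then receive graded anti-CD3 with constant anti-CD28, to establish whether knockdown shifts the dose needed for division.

A curve drawn from all live cells assumes that treatment leaves the isolated mixture unchanged. Reducing CD47, however, can enlarge the splenic pool of immature NK cells, which pass through this reagent when they display none of its three targets. They go on to dilute dye in stimulated wells. Complete CD47 loss increases that bystander division, and knockdown may do likewise. An apparent change in sensitivity can thus include an NK contribution.

Apply a viability dye and a CD3, CD4, CD8 and NK1.1 panel to fresh isolates from both treatment arms. Determine what share of live singlets carries NK1.1 without any of the T-cell markers. Set the seeding count to the required T-cell number divided by CD3+ purity.

When the cultures end, stain every dose with the same panel. Build the curves from NK1.1-negative CD4+ and CD8+ events, since surface CD3 falls with stimulation. Overlay the all-cell curves to assess the distortion, whose magnitude is not established. If a shift remains, test it with sorted T cells from both arms.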